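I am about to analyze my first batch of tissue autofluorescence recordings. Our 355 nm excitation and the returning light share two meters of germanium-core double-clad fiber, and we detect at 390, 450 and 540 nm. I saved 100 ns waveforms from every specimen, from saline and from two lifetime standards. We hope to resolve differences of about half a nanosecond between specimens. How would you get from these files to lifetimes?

The usual first move is to subtract saline from everything, assuming that any fiber background comes from its entire length. That leaves a residue whenever laser power or coupling drifts, and it may be unnecessary. Provided you launched into the inner cladding, the fiber fluoresces predominantly at its input, producing an early peak. Your filters pass it, but tissue light returns a round trip later. Around 1.6 m can resolve the two, and your fiber gives about 20 ns.

Overlay saline and specimen traces, and find the later peak unique to the specimen. Keep the data from the gap before its rise until five to seven lifetimes afterward. This cut matters most, since an early peak contributing just 2.5% would shift your answer by half a nanosecond.

Subtract the steady baseline and find the intensity-weighted mean time. In each channel, subtract the first standard's mean time, gated likewise, and add its known lifetime.

Validation beyond one system is lacking, so check your second standard and look for detector saturation. Reserve blank subtraction for channels where saline still slopes inside the window.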